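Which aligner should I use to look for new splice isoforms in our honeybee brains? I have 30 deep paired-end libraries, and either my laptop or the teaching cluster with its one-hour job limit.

I'd use STAR in two passes on the cluster, with one library per job. The bee genome is small, so 8 to 12 threads and 16 GB should usually finish a pass within the hour. Time your largest library first.

Build the index from Amel_HAv3.1 and its annotation, with --genomeSAindexNbases 12 and --sjdbOverhang at read length minus one. Run the first pass on all 30, pool the SJ.out.tab files, and keep canonical junctions with roughly three unique reads in at least two samples. Rebuild the index with those and realign, so every sample has the same chance of showing a new junction. Add --outSAMstrandField intronMotif, and sort in a separate job to save time. Then assemble and merge with StringTie, and identify new isoforms with gffcompare.

If the jobs won't fit, split the FASTQs and align against that fixed index. HISAT2 with --dta is the better laptop option, though expect days of running. Keep libraries whole there, because it learns junctions during a run and splitting can make some multimapped reads look unique.

Short reads support individual junctions much better than whole isoforms, so confirm your favourites by RT-PCR or long reads.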